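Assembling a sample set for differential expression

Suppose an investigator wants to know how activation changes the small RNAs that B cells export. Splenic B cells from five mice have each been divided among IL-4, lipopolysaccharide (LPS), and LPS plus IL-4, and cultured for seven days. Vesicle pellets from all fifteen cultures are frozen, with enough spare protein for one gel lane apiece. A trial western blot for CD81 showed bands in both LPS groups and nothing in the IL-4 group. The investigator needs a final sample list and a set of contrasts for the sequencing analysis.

The contrasts available depend on which samples survive quality control. Filtering on CD81 could remove the entire IL-4 arm, leaving only LPS versus LPS plus IL-4. It could also suggest, falsely, that IL-4 cultures export no vesicles.

The tetraspanins visible on a vesicle blot change with the stimulus. After a week in IL-4 alone, CD9 is reliably detectable, whereas CD81 and CD63 are not. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4. Only CD9 provides a common entry test for all three arms. Build the sample list as follows.

1. Confirm that every pellet came from medium cleared at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then spun at 118,000 × g for 70 minutes. Prepare a matching pellet from cell-free medium, since serum can supply CD9.
2. Verify the CD9 antibody on pilot material from each arm. Published support for the pattern is narrow and qualitative, so this check matters.
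3. Separate about 10 µg per sample in non-reducing SDS buffer, including the medium pellet and cell lysate. Inspect the transfer with Ponceau stain.
4. Divide the membrane near 50 kDa. Detect CD9 (22–27 kDa) below the cut and calnexin (about 90 kDa) above it.
5. Admit samples whose CD9 clearly exceeds the medium background and whose calnexin is undetectable, provided the lysate is calnexin-positive. Exclude a CD9-negative sample only after a known positive has worked.
6. With the admitted samples, test each pair of stimuli, including mouse as a blocking factor.

The empty CD81 lanes play no part in this selection, and they do not prove that the protein is wholly absent. Library quality must still be assessed separately, because the blot is not a validated predictor of it.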